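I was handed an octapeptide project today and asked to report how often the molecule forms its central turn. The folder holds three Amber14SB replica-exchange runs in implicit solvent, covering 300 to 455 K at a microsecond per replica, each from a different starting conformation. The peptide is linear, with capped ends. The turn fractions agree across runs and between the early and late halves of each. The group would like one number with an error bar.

Can I trust this agreement? I would hesitate with a small head-to-tail ring, where closure can force neighboring ψ angles to flip together and leave every repeat in one trap. But this chain is open, so that constraint does not exist. Different starts and stable halves are reasonable evidence of convergence here, and I have no reason to add hotter ladders or mix force fields.

I will remove equilibration, calculate each run's turn fraction at 300 K, and report the mean and its standard error across runs as this model's prediction.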